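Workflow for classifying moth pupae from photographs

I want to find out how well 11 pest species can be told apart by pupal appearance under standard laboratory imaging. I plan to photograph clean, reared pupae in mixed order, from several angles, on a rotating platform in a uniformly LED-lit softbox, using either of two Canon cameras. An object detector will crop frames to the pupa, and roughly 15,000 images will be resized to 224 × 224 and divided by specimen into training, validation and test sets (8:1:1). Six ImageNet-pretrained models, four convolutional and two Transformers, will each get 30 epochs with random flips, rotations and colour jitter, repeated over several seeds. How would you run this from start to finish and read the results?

The main thing I would consider is whether the models could recognise the photographic setup instead of the pupa. That requires background, lighting or camera to track species. Your mixed order, uniform softbox and cropping leave little opportunity, provided you don't assign cameras by species. Near-identical views could also inflate accuracy, but splitting by specimen already prevents that. Neither is a reason to change the design.

I would start by recording each pupa's identifier, species, age, rearing batch and camera, then photograph a similar set of angles for each, using both cameras across all species. Inspect a sample of detector crops, and pad them to square before resizing so that body proportions survive. Make the 8:1:1 split within each species, keeping all views of an individual together, and fix it for all six models. Augment only the training images, with mild colour jitter because colour is a useful character. Tune learning rates on validation data, check that the curves have levelled off by 30 epochs, and keep the best validation checkpoint for each seed before touching the test set.

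Report accuracy, macro-F1, per-species recall and the confusion matrix, both per image and with predictions averaged for each pupa. Your roughly 1,500 test images represent far fewer animals, so calculate intervals by resampling specimens, and treat models whose differences fall within that uncertainty as unresolved. Similar accuracy on the two cameras is an easy confirmation that the equipment isn't contributing.

Run this way, the plan should answer your question. I would expect high accuracy, with errors concentrated among close relatives and views that hide diagnostic features. You can read a good score as evidence that these 11 species are distinguishable by pupal appearance in clean, reared specimens under your imaging conditions, while performance on field-collected pupae would need its own test.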